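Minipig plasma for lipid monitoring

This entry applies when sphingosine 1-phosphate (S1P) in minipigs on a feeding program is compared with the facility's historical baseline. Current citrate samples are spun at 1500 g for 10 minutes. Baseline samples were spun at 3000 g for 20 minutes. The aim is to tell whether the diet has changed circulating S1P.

1. Count residual platelets in fresh plasma made by each protocol. Platelets can add a great deal of S1P, and although a moderate spin can clear them, success differs between facilities for unknown reasons.
2. If many remain in current samples, re-spin the separated plasma at 15,000 g for 10 minutes and recount. Do this before freezing, which damages platelets.
3. Once both preparations prove depleted, allow for current samples reading somewhat below baseline. Harder spinning does not always reduce S1P. In human citrate plasma, 20 minutes at 2000 g or more can increase it slightly, possibly from erythrocyte compression. A small drop could therefore be mistaken for a dietary effect.
4. Run both protocols on each animal's fresh blood. The human evidence is inconsistent between labs, and pigs need their own verification.
5. Compute exp(mean(ln(current/historical))) from those pairs, with a confidence interval, and multiply the baseline by it. Pairing separates processing from differences between animals.
6. Match the citrate dilution corrections, because a mismatch of about 10% could rival the spin effect.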